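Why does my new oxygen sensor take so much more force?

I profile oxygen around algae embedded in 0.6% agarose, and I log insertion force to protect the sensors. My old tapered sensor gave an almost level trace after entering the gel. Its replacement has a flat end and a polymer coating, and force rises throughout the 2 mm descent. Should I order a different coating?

Find out where the force comes from before ordering. A fine point usually opens a straight crack that advances under a nearly steady load. A flat end can produce branching, cone-shaped cracks and squash the gel beneath it, making the slope tens of times greater. Drag on the coating could give a similar trace, and lubrication can sometimes lower peak force severalfold.

Use spare gel to separate these explanations. Put DiI, at 2 mg/mL in ethanol, on the entry site and film each sensor going to full depth. The dye enters cracks after a few seconds and leaves intact gel unstained. Compare tip depth with motor travel too. With cones, the tip falls well short, which would also distort your oxygen profiles.

Then record the force on the way out. A strong pull with a straight crack points toward friction or adhesion, so a new coating may help. Cones with little pull point toward the tip. You may have both.

This picture comes mostly from small polyimide probes, and labs disagree, so let your own footage decide.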